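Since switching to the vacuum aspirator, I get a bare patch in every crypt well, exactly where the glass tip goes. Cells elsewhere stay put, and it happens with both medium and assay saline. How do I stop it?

The aspirator is pulling or scraping the cells off, so turn the suction down and keep the tip away from the growth surface. Crypt colonies attach loosely, and the fast flow beside a tip can strip them, along with the coating, even without contact.

- Tilt the plate by about 30 to 45 degrees and put the tip against the lower wall, just under the liquid surface. Follow the liquid down and stop before reaching the bottom.
- Use the lowest vacuum that still draws steadily. If there is no regulator, fit a bleed valve or use a vented handpiece.
- Push a sterile, unfiltered 10 or 200 µL tip over the glass pipette. The narrower opening slows emptying and gives you more control.
- Leave a thin film, roughly 20 to 50 µL in a 24-well plate, and refill a few wells at a time, gently down the wall, so that nothing dries.

Try this on a few spare wells alongside some emptied by hand, looking under the microscope before and after. If the patch persists, go back to a P1000 for these cultures, which takes only a few more minutes per plate.

For secretion experiments, I'd remove the last wash by hand anyway, because uneven leftover liquid dilutes your treatments. Using the same position on the wall each time also confines any damage to one small spot.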